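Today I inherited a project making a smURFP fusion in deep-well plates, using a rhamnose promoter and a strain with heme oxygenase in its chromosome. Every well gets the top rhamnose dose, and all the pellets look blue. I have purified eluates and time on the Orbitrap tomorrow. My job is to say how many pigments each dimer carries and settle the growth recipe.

I cannot just write down "one," because loading follows expression level. At maximum induction, I should expect mostly empty chains, probably because biliverdin production lags. I will add wells with tenfold less rhamnose and compare denatured, deconvoluted spectra. Pigments per dimer equal 2 × holo/(apo + holo), where holo is the peak about 583 Da above the empty apo chain, assuming equal response. Gentler induction followed by excess biliverdin and repurification could bring that close to two. This promoter is untested ground, so I will measure before fixing the recipe.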